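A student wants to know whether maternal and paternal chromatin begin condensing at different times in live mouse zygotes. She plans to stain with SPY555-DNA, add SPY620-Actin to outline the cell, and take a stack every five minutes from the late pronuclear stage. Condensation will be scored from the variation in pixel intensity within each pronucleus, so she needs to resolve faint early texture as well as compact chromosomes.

**1. What should she try before staining the zygotes as they come?**

She should try removing the zona pellucida with a short acid Tyrode's treatment and an immediate KSOM rinse. This is reported to strengthen labeling by the mix considerably, and noise in dim pronuclei could obscure early texture. Staining then takes 1.5 hours in 500 µl of KSOM (SPY555-DNA 1:1,000, SPY620-Actin 1:2,000, 37°C, 5% CO2). Imaging follows under mineral oil in KSOM with each dye at 1:1,500.

**2. Why not reuse an exposure saved from intact zygotes?**

It could saturate on brighter cells, clipping the intensity peaks that her score depends on. She should set it on condensed chromosomes in zygotes prepared like her experimental ones.

**3. What would justify adopting removal?**

The two dyes may not both benefit, so she must examine the DNA channel itself. She should stain about 10 siblings each way and compare background-subtracted intensity at the same stage and unsaturated settings. If stripped zygotes show clearly brighter chromatin and match intact ones in mitotic timing and cleavage, she should strip them for the experiment.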